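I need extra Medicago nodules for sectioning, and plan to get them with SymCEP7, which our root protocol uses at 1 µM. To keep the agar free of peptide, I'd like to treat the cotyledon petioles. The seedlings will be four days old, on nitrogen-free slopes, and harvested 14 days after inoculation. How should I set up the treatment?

Suppression by nitrate is the usual concern when nodules are wanted, but your agar has none. I would think harder about the new point of entry. A concentration established by one route allows for whatever is lost along that route, so a more direct one can deliver far more, and sooner.

Most root-applied SymCEP7 stays outside the endodermis, while its receptor acts in the shoot vasculature. Petiole drops avoid that barrier, which is probably why they need so much less. Borrowing the root dose would actually cost you material: for unknown reasons, 1 µM on petioles gives fewer and later nodules.

Use 10 nM, and dilute carefully, because promotion runs from 10 pM to 10 nM and vanishes at 100 nM. Keep the shoots off the agar, apply 10 µl, and top up to that volume daily for five days without runoff. Include some water-treated plants. You can drop the 48-hour pretreatment that roots need, but begin no later than inoculation, since limited evidence indicates that the next day is too late.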